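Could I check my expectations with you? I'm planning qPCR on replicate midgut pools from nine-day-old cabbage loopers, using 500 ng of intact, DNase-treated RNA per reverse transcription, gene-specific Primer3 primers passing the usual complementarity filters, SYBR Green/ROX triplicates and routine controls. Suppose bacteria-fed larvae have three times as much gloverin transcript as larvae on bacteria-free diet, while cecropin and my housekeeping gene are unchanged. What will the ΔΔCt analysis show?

With near-doubling each cycle, three times the template crosses threshold log2(3), or about 1.6, cycles earlier, and your reference stays put. SYBR Green also reports primer dimers and off-target products, so could those blur the difference? They would have to contribute substantial signal by the threshold cycle, which mainly happens with scarce template or poor primers. You have ample good RNA and screened primers, and routine melt curves and no-template controls would reveal it, so I wouldn't expect distortion.

You should see a gloverin ΔΔCt of about −1.6, giving roughly threefold higher expression in bacteria-fed larvae, and a cecropin ΔΔCt near zero, giving a fold change of about one.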